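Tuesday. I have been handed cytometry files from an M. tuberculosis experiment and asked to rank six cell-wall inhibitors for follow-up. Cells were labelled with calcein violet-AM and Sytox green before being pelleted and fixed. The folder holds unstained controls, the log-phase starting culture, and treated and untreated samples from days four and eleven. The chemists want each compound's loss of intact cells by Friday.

My ranking depends on the baseline, so I'll start there. The starter should be around 90–95% calcein-only and 0–5% Sytox-only. I can't excuse 65% as a processing loss, since calcein loads well and survives fixation.

I'll take the calcein cutoff from unstained cells but wrap the Sytox edge around the starter's stained live cluster, or background will count as damage. Ageing alone creates double-positives, so I'll compare each compound with its same-day control. My expected range rests on one strain, so I'll request live/killed mixtures if ours disagrees.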